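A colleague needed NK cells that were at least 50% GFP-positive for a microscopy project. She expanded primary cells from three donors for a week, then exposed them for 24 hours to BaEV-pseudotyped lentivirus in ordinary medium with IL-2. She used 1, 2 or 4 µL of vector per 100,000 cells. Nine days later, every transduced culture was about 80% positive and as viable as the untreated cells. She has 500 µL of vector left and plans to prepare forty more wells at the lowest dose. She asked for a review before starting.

A high, flat titration like this arises when the smallest dose already reaches nearly all the cells that can readily be transduced. Further particles mostly enter cells that would have been positive anyway, so the percentage hardly moves. Choosing the lowest dose on that plateau is the usual response, and it is correct here.

The medium deserves attention when primary NK cells remain mostly negative and BaEV vector is scarce. Ordinary medium, at about 0.8 centipoise (cP), is thinner than is best for transduction. Bringing it to about 3 cP with methylcellulose for the 24-hour exposure can then raise the positive fraction severalfold. Her smallest dose, however, already gives about 80%. She has no delivery shortfall to correct, and the whole job will consume only 40 µL of her stock.

The reading is also late enough to trust. Protein carried in with the particles can inflate the signal during the first few days, but it should have faded by day nine.

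She should proceed as follows.

1. Expand the NK cells for a week, as before, and use the same vector lot.
2. Plate 100,000 cells per well in about 200 µL of ordinary medium containing 100 U/mL IL-2.
3. Add 1 µL of vector per well, keeping an extra untreated well from each donor to set the GFP gate.
4. Incubate for 24 hours, wash with warm medium and return the cells to culture.
5. Around day nine, measure viability and the GFP-positive fraction of live cells. Multiply that fraction by the live count to obtain the usable yield.
6. Confirm that the cells still kill targets if the imaging depends on that function.

A new donor or vector lot would justify another short titration. For these donors and this lot, her plan needs no change.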